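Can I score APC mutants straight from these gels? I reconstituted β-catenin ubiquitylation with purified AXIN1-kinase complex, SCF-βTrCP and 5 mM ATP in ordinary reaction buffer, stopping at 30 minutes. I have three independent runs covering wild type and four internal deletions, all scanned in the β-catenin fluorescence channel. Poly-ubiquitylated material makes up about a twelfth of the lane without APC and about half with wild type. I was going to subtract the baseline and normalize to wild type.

Yes, go ahead with the gels you have.

This assay becomes hard to read when the AXIN1-kinase complex modifies much of the substrate unaided. Wild-type APC then has little left to add, and weakened mutants blend into the baseline. The remedy in that case is a partially inhibitory dose of a GSK3 inhibitor in all tubes. Your reactions, however, go from a twelfth to a half. That is already a sixfold range, with a measurable baseline and plenty of substrate left, so you have no reason to slow the kinase.

For each lane, divide the poly-ubiquitylated signal by the total β-catenin signal to get f. Place the cutoff just above the mono- and di-ubiquitylated bands, because APC yields shorter chains on more molecules and a high cutoff would undercount them. Within each run, compute [f(mutant) − f(no APC)]/[f(wild type) − f(no APC)], then show the three values and their mean.

Group deletions together when you cannot distinguish their scores. Bear in mind that a normal score with purified proteins does not guarantee normal function in cells.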